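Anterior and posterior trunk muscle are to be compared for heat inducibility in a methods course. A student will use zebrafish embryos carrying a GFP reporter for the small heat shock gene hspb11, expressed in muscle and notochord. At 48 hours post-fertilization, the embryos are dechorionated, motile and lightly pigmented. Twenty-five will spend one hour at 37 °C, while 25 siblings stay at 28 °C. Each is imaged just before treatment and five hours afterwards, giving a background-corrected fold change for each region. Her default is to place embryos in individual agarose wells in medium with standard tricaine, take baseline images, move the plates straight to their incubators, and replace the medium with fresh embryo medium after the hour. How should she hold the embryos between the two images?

I need each embryo to be identifiable across both images, but it only has to be still while being photographed. Individual wells take care of identity. The default also leaves tricaine on for the whole treatment hour, because the medium is changed only afterwards.

That is just one hour out of six, and tricaine washes out within minutes, so at first it seems minor. But it is the hour when the heat response is triggered. The following five largely allow GFP to be made and mature, and cannot be counted on to restore missed induction.

Could anaesthesia alter that induction? Tricaine blocks sodium channels and silences the motor activity that drives contraction. These embryos are motile, and I am measuring a small heat shock gene in muscle, where calcium signals and mechanical load may contribute to expression alongside temperature. Tricaine can also depress circulation just as a nine-degree rise roughly doubles metabolic demand. I don't know the net effect, but I cannot assume it is zero.

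Would the controls cancel it? The 28 °C siblings capture tricaine's effect alone, but miss its interaction with heat. Comparing regions within an embryo cancels only a shared proportional effect, and anterior and posterior myotomes differ in maturity and bending. The regional comparison itself could therefore shift. Keeping the drug on gains little, since the embryos will swim and need repositioning after the hour anyway.

I also wonder how quickly they reach 37 °C. A few tens of millilitres of medium and agarose in an air incubator could take twenty minutes or more to get close. That would consume much of the hour, although both ends of a three-millimetre embryo would warm together. Moving them out of tricaine gives me an easy way to avoid that lag too.

I would have her anaesthetize briefly for the baseline image, rinse, and let both groups recover for the same interval, about twenty minutes, until swimming resumes. Each embryo then goes into its own labelled well of tricaine-free medium, already at 37 °C or 28 °C, with room to move. After the hour, all stay drug-free at 28 °C for five hours and are anaesthetized again only for the second image.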